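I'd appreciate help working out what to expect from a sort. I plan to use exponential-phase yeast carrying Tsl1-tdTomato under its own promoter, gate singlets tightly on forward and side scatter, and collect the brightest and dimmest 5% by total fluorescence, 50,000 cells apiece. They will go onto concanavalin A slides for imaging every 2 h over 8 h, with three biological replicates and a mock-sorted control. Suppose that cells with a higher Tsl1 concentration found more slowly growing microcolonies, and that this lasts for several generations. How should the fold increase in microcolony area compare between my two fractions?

Total fluorescence reflects both concentration and volume, so the sort could select large cells. Tight scatter gates, however, should leave volume differences of roughly tens of percent, whereas the tails of a variable stress protein such as Tsl1 probably differ several-fold. Concentration should dominate, and fold increase largely normalises starting size.

The label does more than report abundance. Because tdTomato matures slowly, slow-growing cells accumulate a larger fluorescent share, which reinforces the expected ordering. Autofluorescence blurs the dim tail, making it resemble ordinary cells, but should not spoil the bright tail. The tag's synthesis burden is negligible at native expression.

Sheath fluid, pressure and laser exposure may cause a short lag, while concanavalin A binds wall mannan and imaging adds some light stress. Both fractions share these mild treatments. Stress-resistant bright cells might recover sooner, but cancelling a sustained 15% growth deficit would require an advantage of over an hour, which is unlikely with prompt handling.

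The brightest fraction should therefore show the smaller fold increase, with the mock between the two and probably nearer the dim fraction. As a rough illustration, rates of 0.30 and 0.35 per hour give 11-fold and 16-fold increases over eight hours. The gap should widen over the early generations, then more slowly as descendants revert.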